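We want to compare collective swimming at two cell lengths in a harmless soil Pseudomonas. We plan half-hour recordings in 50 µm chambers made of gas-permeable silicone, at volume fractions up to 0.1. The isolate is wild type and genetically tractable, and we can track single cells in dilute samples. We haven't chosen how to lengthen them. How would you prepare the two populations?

Oxygen is the usual worry at such densities, but your shallow, permeable chambers are the standard answer to it.

I would think harder about using a biological intervention as though it changed geometry alone. It may also change what happens when cells touch, and tracking lone swimmers cannot tell you that.

In E. coli, doubling length with cephalexin can sharply increase clumping by the adhesin Antigen 43, although individual cells swim normally. Dense comparisons then need a validated deletion of its gene, flu. Nobody knows why this happens, and your isolate may have different adhesins, so take it as grounds for a check. If your long cells do stick, you could report moving clusters as shape-driven flow. Nor should stronger flow reassure you, since the little evidence from dispersed E. coli has longer cells showing weaker or equal collective motion at matched volume fraction.

Pilot a division-blocking drug or an inducible division inhibitor, aiming for twice the normal length. The genetic route needs its own aggregation test just as the drug does. Hold treated and untreated cells at 0.1 for thirty minutes, and compare them by microscopy or settling. If both stay dispersed, keep the wild type. If they clump, identify the adhesin and use its deletion for both lengths. Then verify that the untreated mutant resembles the parent in collective motion and chemotaxis, and that elongated mutants swim normally and remain separate.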